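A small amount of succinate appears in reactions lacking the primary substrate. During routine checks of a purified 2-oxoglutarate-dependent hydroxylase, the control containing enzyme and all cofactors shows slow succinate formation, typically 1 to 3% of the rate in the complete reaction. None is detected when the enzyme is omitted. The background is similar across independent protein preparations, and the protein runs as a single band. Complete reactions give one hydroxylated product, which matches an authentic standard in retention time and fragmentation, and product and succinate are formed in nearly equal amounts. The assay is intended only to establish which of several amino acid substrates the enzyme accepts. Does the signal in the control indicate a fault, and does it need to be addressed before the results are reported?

No, this is normal uncoupled turnover, and it does not need fixing. Enzymes of this family commonly decarboxylate 2-oxoglutarate slowly without their primary substrate, and 1 to 3% of the full rate is unremarkable. Its dependence on enzyme, its consistency between preparations and the nearly equal amounts of product and succinate in complete reactions all indicate a healthy assay.

Report the results as they stand, with the no-substrate control shown alongside them. One sentence is enough, such as: "Succinate formation without substrate was 1 to 3% of that in the complete reaction, consistent with uncoupled turnover." If you quote rates based on succinate, say whether the background was subtracted.

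When scoring the amino acids, base acceptance on detection of the hydroxylated product, because a compound can bind and stimulate succinate formation without being hydroxylated. Those giving no product can be reported as not detectably converted under the conditions tested.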